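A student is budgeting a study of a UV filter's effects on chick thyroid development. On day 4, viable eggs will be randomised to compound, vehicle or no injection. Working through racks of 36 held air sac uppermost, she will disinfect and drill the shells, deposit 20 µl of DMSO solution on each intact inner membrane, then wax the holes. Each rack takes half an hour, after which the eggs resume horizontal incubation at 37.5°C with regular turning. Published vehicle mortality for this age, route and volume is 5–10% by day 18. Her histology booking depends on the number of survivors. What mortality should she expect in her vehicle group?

Can I carry over the published 5 to 10%? Age, route and volume match. Drilling, disinfection and waxing are routine, and the membrane stays intact, so I expect little extra loss there. Would half an hour of cooling matter? Early embryos usually tolerate that well.

What else must match for the figure to apply? The embryo must meet a similar concentration of solvent. That depends on where it lies when the drop arrives. On day 4 the yolk can still rotate, and the embryo rides on top. With the air sac uppermost, it should sit just beneath the membrane receiving the dose.

Does that membrane protect it? Not much, because DMSO crosses membranes readily. Twenty microlitres is little when spread through an egg, but it is a large local dose for a tiny embryo and its vessels. If the egg is laid flat promptly, the embryo floats away from the blunt end and the solvent can dilute before reaching it. Here the eggs stay upright until the rack is finished, some for up to half an hour. Later turning would not undo that early injury.

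Do I know how the eggs behind the published figure were held? No, and matching age, route and volume does not settle it. Would her controls help? They would reveal solvent deaths, but too late to save the histology numbers.

I therefore think she risks mortality well above 10%, mostly soon after dosing, and I would not budget on the published range. I am fairly confident about the mechanism but cannot give a reliable percentage. She should seal each egg and lay it horizontally immediately after dosing. She should also pilot that handling with vehicle and uninjected eggs, candling over the following days, before booking histology. With that change, 5 to 10% becomes a reasonable provisional estimate.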